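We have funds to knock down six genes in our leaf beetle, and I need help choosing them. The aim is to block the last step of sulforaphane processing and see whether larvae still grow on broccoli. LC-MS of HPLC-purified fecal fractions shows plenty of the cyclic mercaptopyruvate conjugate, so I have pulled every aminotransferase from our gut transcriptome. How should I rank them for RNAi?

Purification can create that conjugate from an amino analogue that keeps cysteine's nitrogen, so your shortlist may cover the wrong family. Before ordering RNA, examine fresh crude extract for the earlier-eluting analogue at [M−H]⁻ 295.025, and see whether cleanup shifts signal to 296.009. Feed conjugate containing [¹³C₃,¹⁵N]cysteine. If the analogue gains four daltons, prioritize amino-group oxidation, with L-amino acid oxidases as plausible but unproven targets. Check whether gut extracts require oxygen or a keto acid. Rank aminotransferases first if turnover needs the keto acid and even fresh samples and short incubations lack the analogue.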